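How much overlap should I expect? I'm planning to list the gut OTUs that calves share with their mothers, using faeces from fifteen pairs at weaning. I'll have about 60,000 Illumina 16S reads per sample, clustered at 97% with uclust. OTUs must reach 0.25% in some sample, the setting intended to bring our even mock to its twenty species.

Notice that your entry requirement comes from a control in which everything real is conspicuous. Requirements like that selectively miss faint cases. Immunologists who identify Thetis cells by one marker protein, for instance, overlook many members of a subset that barely expresses it.

Your equivalent is a bacterium present in cow and calf but scarce in every animal. Nobody can predict your exact overlap, but expect a shortened list dominated by common organisms. A filter this harsh can halve faecal richness, although not everything removed is real. You could wrongly decide that only abundant bacteria are shared.

Getting twenty OTUs from the mock doesn't justify that cutoff. Start at 0.005% of total reads and compare your shared lists at values above and below it. If the mock is still several-fold too rich, check for chimeras and swap uclust for UPARSE, mothur or a denoiser, which usually produce far fewer false OTUs. Also estimate cross-contamination from foreign reads in the mock before calling any trace detection shared.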